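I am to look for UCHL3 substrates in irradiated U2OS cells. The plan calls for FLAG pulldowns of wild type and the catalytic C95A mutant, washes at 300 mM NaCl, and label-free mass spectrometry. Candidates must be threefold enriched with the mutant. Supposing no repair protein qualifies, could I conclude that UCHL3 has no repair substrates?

My definition of a candidate assumes that all real ones behave alike. Any class that behaves otherwise will be missing, however well I measure. Microbiologists meet this when sorting gut bacteria with a sugar-binding protein: insisting that each species also be detectable before sorting removes rare, real binders.

My requirement is that a substrate prefer dead enzyme. But UCHL3 C95A loses detectable binding to Ku80, a repair protein that wild type pulls down and deubiquitylates in vitro. Free ubiquitin probably plugs the mutant's active site, though the evidence is only qualitative blots. An empty list would therefore mean only that I had trapped nothing, and I could be dismissing repair with a substrate sitting in my wild-type sample.

So I will add a tag-only pulldown and treat wild type versus tag as a search in its own right, starting at twofold enrichment and a 5% false discovery rate. Proteins consistently recovered by wild type alone stay on as candidate substrates. I will confirm their binding, then test whether recombinant UCHL3 removes their ubiquitin.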